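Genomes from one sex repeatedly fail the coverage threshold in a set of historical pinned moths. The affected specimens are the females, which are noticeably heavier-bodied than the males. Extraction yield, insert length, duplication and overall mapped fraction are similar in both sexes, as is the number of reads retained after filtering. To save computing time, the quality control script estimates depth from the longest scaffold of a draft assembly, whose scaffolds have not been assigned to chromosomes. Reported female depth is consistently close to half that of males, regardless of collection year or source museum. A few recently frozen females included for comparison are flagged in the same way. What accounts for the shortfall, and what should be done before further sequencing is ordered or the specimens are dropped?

The longest scaffold is almost certainly Z-linked. Female moths are ZW or Z0 and males ZZ, so females show half the depth there despite normal autosomal coverage. Hold the sequencing order and keep the specimens.

- Calculate depth per scaffold from the existing alignments, for example with mosdepth. After normalising for library size, female to male ratios should be near 0.5 on this scaffold and 1 on most others.
- Confirm by aligning it to a chromosome-level moth genome, and check depth in windows for a misjoin or fusion.
- Rerun quality control on autosomal scaffolds, topping up only specimens that still fail.

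Downstream, analyse Z-linked scaffolds separately, treating females as haploid with their own depth filters.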